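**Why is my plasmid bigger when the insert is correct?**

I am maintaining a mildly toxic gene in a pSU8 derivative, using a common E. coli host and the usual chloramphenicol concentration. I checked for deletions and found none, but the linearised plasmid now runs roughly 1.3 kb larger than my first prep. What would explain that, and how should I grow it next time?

This pattern can arise when IS10, present in many cloning strains, hops in just before cat. It probably boosts resistance in struggling cells, so even 25 µg/ml chloramphenicol can enrich a backbone that is 1.3 kb longer. Your deletion checks pass because the insert never changed.

Confirm by PCR and sequencing across the cat promoter. Then retransform your first prep using about 10 µg/ml in agar and broth, checking that plasmid-free cells cannot grow. Keep passages few and continue sizing the backbone, because this lightly tested precaution only reduces the risk.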